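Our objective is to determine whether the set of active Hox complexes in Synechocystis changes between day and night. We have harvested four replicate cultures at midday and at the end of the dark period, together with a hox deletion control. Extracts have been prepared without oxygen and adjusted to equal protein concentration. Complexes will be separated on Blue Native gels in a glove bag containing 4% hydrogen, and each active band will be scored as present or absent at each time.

Presence will be scored only from gels developed in pure hydrogen, since glove bag gas can leave a major complex undetected and make a staining difference resemble an assembly change. Each gel will be shut in a gas-tight box with anoxic 1 mM benzyl viologen in buffer, purged with 100% H2 under safe ventilation, and kept in that atmosphere until successive photographs add no bands. Evidence for this effect is only qualitative, so companion gels will receive 4% hydrogen at equal load, dye and duration to identify forms requiring more.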